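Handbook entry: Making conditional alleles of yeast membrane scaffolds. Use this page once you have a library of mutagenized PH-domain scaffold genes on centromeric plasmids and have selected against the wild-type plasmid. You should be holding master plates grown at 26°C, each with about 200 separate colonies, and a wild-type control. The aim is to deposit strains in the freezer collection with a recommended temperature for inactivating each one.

1. Replicate every master to 26°C, 35°C, and 37°C. Never postpone the 35°C plate. Lipid-pocket mutants can fail there yet grow at 37°C, perhaps because heat increases PI(4,5)P2, and an endpoint screen would discard them.

2. After two days, save colonies that grow at 26°C and fail at either higher temperature. Both count, since evidence for reversal is narrow and 35°C may not suit your gene.

3. Spot candidates with wild type at 26, 30, 35, and 37°C. Check shelf temperatures and repeat reversals, because two degrees can change the outcome.

4. Enter all four scores in the freezer record and recommend the temperature of poorest growth. Later users cannot safely infer untested values.

5. Retest after truncating or integrating an allele, because protein context and dosage can alter its profile.

6. If you suspect compensation, compare Mss4 overexpression with empty vector at the restrictive temperature. Mss4 makes PI(4,5)P2, so rescue supports that explanation, though it does not prove it.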